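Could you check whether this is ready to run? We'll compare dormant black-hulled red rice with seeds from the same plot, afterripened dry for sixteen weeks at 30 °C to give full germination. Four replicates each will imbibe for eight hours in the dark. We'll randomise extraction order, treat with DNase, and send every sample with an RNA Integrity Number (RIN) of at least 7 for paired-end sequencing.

Your handling is uniform from imbibition onward, but only one group has a long, warm wait beforehand. Waiting can change living things in ways that a readiness test misses. Yeast held longer in slow continuous culture can survive less well afterwards, for unknown reasons, despite meeting the usual steady-state criterion.

Germination is your readiness test, and it doesn't certify intact RNA. As written, your filter could reject all four afterripened replicates and leave nothing to compare.

Expect dormant seeds at RIN 8 to 9 and afterripened seeds about two units lower, probably owing partly to damage in storage. Early imbibition won't level them, so this is a treatment effect that travels with dormancy status. Before starting, confirm the gap in a side-by-side pilot and get the facility's agreement to take values near 6, using a single tolerant library method throughout. Then add both seed types imbibed for eight days at 10 °C. The afterripened ones will still have low RIN, so if only the briefly imbibed afterripened group diverges strongly in expression, you'll have evidence against degradation driving that divergence.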